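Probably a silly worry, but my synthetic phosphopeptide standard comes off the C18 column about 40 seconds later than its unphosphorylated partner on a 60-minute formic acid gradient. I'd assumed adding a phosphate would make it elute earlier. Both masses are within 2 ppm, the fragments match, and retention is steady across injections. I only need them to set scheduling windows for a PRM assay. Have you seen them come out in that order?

Yes, that order is common with formic acid, and nothing here suggests a problem. Although phosphate is polar, its negative charge offsets some of the peptide's positive charge at low pH, which can increase retention on C18. The effect is especially common in peptides with extra basic residues, and 40 seconds on a 60-minute gradient is unremarkable.

Go ahead and schedule from the times you measured:

- Center a separate window on each peptide. Start with about 4 to 5 minutes, then narrow to 2 to 3 once you know the drift between days.
- Run the standards once in your real sample matrix, since load and background can shift retention. An unscheduled run is the easiest way to find them if they move.
- The windows will overlap, so keep the cycle short enough for about 8 to 10 points across each peak, roughly 2 seconds for a 20-second peak.
- If the peptide has another serine, threonine or tyrosine, include fragments that distinguish the sites, because a positional isomer in real samples could elute nearby.

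Inject the standards at the start of each batch, followed by a blank, and recenter the windows after any column or mobile phase change. Leave a little extra room after the phosphopeptide if it tails, as these often do on metal surfaces.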